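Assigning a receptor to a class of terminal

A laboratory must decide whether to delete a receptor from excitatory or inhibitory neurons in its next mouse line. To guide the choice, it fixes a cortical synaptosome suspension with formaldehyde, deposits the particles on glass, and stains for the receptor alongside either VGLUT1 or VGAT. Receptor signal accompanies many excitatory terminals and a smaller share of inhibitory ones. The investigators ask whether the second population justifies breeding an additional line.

That decision requires each scored object to be one terminal. An inhibitory terminal can appear receptor-positive simply by adhering to an excitatory neighbor. Formaldehyde promotes such adhesion in suspension despite brief exposure, low temperature and glycine, and rejecting large objects misses small doublets.

Prepare fresh material in amine-free PBS and fix it for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, freshly dissolved in dry DMSO. Quench for 30 minutes at 4°C in 50 mM glycine, pH 7.0. Rest the suspension on polylysine-coated glass for one hour, then rinse, permeabilize, block and stain. The positive coating retains the negative particles without centrifugal force or covalent attachment.

The improvement has only been described qualitatively, and synaptosomes also aggregate before fixation. Limit pelleting and holding times, plate sparsely, and confirm that the antibodies work after EGS. Crucially, stain VGLUT1, VGAT and the receptor together. If receptor-positive inhibitory particles usually carry VGLUT1 as well, suspect aggregates. Receptor on isolated particles bearing only VGAT is better grounds for the additional line.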